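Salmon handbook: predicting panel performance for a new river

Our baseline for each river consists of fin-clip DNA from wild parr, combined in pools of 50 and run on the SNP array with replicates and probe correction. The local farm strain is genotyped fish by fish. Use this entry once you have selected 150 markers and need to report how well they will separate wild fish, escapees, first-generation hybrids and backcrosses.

1. Genotype the members of several pools individually, preferably avoiding calibration fish. Compute Fst against the farm strain from each data type, genome-wide and for the panel. Pooling can exaggerate divergence despite a near-perfect r², and withheld pools carry the same bias, so this comparison is essential.

2. Reset pooled zeros to ε and ones to 1 − ε, because rare shared alleles may have been missed. Start at 0.025, then refine ε from the true frequencies of alleles scored as absent.

3. Replace each wild frequency f with the first Beta(kf, k(1 − f)) draw that is closer to the farm value, initially using k = 200. Unrestricted draws would merely add noise. Leave the farm frequencies alone, since they involve no pooling.

4. Recompute panel Fst. If the decline is smaller than the inflation from step 1, lower k to strengthen the shift. Then simulate the hybrid classes.

5. Repeat with populations uninvolved in choosing the markers, because selection adds its own optimism.

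6. Label the adjusted frequencies as conservative simulation inputs. They are not unbiased estimates, and the procedure has not been validated on real hybrids.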